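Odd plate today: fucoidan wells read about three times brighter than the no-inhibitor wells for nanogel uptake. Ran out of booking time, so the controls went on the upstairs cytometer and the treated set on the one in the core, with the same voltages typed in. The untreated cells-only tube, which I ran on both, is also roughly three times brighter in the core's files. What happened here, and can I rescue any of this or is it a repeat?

The threefold difference is almost certainly the cytometers, since your cells-only tube shifted by the same factor. Identical voltages don't give identical signals on different instruments. In order of preference:

1. If you have cells left, fixed or kept cold and dark today, rerun both groups on one machine.
2. Otherwise, run the same multi-peak calibration beads on both at today's settings and convert the medians to a common scale. This works best with matching lasers and filters.
3. For a rough look now, divide each median by its own machine's cells-only median. That suggests little or no inhibition, but autofluorescence is a poor calibrator and could hide a modest effect.

For publication, repeat unless you can rerun. Next time you're short of time, fix everything in 2% paraformaldehyde for 15 minutes, wash, and read together the next day.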